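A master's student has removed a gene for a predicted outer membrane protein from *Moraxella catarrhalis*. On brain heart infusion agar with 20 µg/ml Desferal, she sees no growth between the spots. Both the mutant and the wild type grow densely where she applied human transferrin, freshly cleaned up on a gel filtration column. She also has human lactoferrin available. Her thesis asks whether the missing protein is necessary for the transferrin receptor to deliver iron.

**Question 1. Do her plates show that the protein is unnecessary?**

No. At this level of chelation, even cells without the essential receptor TbpA can grow like wild type on transferrin. The likely explanation is that some iron leaves the protein and enters through another route, involving the transporter CopB. Gel filtration does not stop this growth, and empty agar between spots says nothing about the route used inside them. Her mutant could have lost receptor function entirely and still look normal.

**Question 2. How should she set up an informative experiment?**

Above all, she must find where a known receptor mutant stops growing. She plates wild type, a *tbpA* null and an *lbpA* null at 10, 20, 30, 40 and 50 µg/ml Desferal, spreading 100 µl of unstarved, log-phase culture at OD600 0.05. Directly onto the agar go 5 µl spots of each iron-loaded protein at 50 mg/ml, plus buffer and bovine transferrin controls.

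For each protein, she retains the concentrations giving strong wild-type growth and none from the corresponding null. Roughly 30–50 µg/ml for transferrin and 20–50 for lactoferrin are reasonable expectations. These rest on visual scores in one genetic background and medium, so her own controls decide.

She then tests her mutant at both extremes on both proteins, always beside the nulls, and raises the chelator if a null grows. She measures OD600 after suspending each patch in 1 ml of buffered saline, using five or six replicates. Any later comparison of isolates belongs safely above the lower limit.

**Question 3. Suppose her mutant grows weakly on transferrin at 30 µg/ml and fails at 50. Has she found a receptor component?**

That would not establish one. Losing an accessory protein such as CopB can give this pattern with the receptor genes intact. Some growth where the *tbpA* null has none points toward an indirect role, as would an additional defect on lactoferrin. She should complement the deletion and examine double mutants before assigning a function.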